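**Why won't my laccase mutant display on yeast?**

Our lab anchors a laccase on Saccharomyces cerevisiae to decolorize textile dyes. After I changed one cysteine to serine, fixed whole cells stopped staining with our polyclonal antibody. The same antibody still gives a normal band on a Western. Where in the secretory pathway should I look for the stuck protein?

**Best answer:** This pattern arises either when protein stays inside or when it reaches the surface with its epitopes hidden. One substitution can apparently reshape a working protein enough to defeat a polyclonal antibody, while denaturation restores binding on blots. The evidence is limited and bacterial, so check your yeast directly. Add a FLAG tag far from the substitution in both parent and mutant, verify unchanged expression, and stain intact cells alongside untagged and nonsecreted controls. If the mutant's tag stains, your laccase is displayed, however dark the polyclonal channel looks.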